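Antibodies from three suppliers can all light up the same strong band on a protein blot, while the real target is a fainter band below. They probably recognise overlapping regions, and so share an attraction to the wrong protein.

Likewise, two antibody stains can both miss a repeat protein in mouse tissue, although it is detectable in denatured extracts. Both need an accessible target, and the protein possibly folds out of their reach. In each case, one weakness can defeat several tests.

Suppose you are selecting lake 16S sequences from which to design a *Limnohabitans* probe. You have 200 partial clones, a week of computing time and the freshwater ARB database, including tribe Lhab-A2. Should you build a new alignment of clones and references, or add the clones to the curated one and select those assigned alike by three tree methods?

The second route repeats a test while holding its input constant, so an input error would be endorsed every time.

| Role | Blot | Tissue | Trees |
|---|---|---|---|
| Agreeing tests | Antibodies | Stains | Algorithms |
| Common dependence | Region recognised | Accessibility | Alignment |
| Wrong conclusion | Band identity | Protein absent | Genus |

Among close genera, a few misaligned bases can change the tree. Lhab-A2 appears to contain both *Limnohabitans* and *Polaromonas* relatives, so its label could lead you to design a probe that covers both.

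Take the first route, which needs no new laboratory material. Include near-full-length cultured references for all neighbouring genera, among them *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*. Strip the gaps and realign everything with MAFFT. Compare trees made before and after trimming all sequences to the cloned region. Use as probe targets only those clones supported within *Limnohabitans* in both.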